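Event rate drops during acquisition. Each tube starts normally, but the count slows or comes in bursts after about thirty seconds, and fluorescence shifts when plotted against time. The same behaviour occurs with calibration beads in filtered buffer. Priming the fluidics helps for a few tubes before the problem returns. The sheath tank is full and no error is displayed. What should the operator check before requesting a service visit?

The likeliest cause is air in the fluidics, particularly in the sheath filter, because priming helps only temporarily. Since clean beads do it too, concentrate on the instrument. Check these in order, following the manual for your model:

- Purge the sheath filter and its line, then prime twice and run water for five minutes. If air returns, look for a loose connector, cracked tubing or a damaged O-ring upstream. Replace the filter if it is overdue.
- Check for a pressure leak. On pressurised systems, reseat the sheath lid, inspect its gasket, try a new sample tube of the specified type, and replace a worn sample port seal. On peristaltic systems, inspect the pump tubing and replace it if flattened.
- Clear a possible partial clog. Run the approved cleaner, commonly 10% household bleach, for ten minutes on high, followed by water for ten minutes. If needed, perform the flow cell soak and clean the probe.
- Rule out restricted flow at the tanks. Empty the waste, straighten kinked lines, and replace any wet or blocked vent filter. Check that the sheath is not overfilled.

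To tell these apart, record beads for three minutes after each change, plotting event rate and one channel from each laser against time. Erratic bursts with visible bubbles favour air, while a steady fade that resets when you reseat the tube favours the sample seal. If signals from the other lasers shift while the triggering laser stays fairly steady, unstable sheath flow is upsetting the laser delay. If briefly loosening the waste cap cures it, the vent is blocked.

Count it as fixed only when QC passes and about ten consecutive tubes stay stable, since priming alone already buys you a few. Otherwise, request service for a possible valve, pump or regulator fault, and send the time plots and any pressure readings. Meanwhile, run valuable samples on another instrument.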